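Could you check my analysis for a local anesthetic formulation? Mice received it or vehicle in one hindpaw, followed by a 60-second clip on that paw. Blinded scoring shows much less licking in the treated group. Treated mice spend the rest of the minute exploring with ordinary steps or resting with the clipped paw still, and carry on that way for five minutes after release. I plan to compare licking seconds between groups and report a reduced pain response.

Your plan is sound. A drop in licking becomes misleading when a more distressed mouse spends its time shaking the paw, often with prolonged licking once the clip is off. Your treated mice walk normally or keep the paw still, both during the pinch and afterward, so no pain behavior has taken the place of licking. Use one licking total per mouse, compare the groups with Welch's t test or a rank test if the totals are very skewed, and give the difference with its confidence interval. You can read the decrease as analgesia.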